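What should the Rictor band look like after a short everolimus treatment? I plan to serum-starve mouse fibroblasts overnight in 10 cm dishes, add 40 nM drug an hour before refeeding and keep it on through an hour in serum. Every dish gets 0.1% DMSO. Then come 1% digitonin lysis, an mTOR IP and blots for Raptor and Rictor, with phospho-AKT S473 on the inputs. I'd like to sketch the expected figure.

People will warn you that prolonged rapalog exposure inhibits mTORC2 signaling, but that takes about a day and your treatment lasts two hours. Notice, though, that your figure holds two kinds of measurement. One shows the balance of phosphate added and removed in the cell, and the other shows which proteins still cling together after it is broken open. Knowing that a drug spares the first tells you little about the second.

If you draw Rictor flat because phospho-AKT should be flat, you will overestimate its recovery, and may throw away a good IP when the band comes out weak.

Sketch both Raptor and Rictor below vehicle, with phospho-AKT unchanged. That is what everolimus does in this system, although the reason is unknown. Leave the size of the drop open until you have about four matched biological replicates, each expressed as partner per precipitated mTOR, relative to vehicle.

Also make room for a starved lane. An hour in serum lifts the Rictor signal by around 30%, so a drug lane level with the starved one would suggest that this increase was prevented, while a lower one would point to reduced recovery of complexes already there.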